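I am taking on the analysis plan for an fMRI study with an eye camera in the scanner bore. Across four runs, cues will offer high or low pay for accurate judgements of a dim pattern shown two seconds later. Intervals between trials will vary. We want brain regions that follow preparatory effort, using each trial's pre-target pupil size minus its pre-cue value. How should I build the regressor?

The regressor can only be as good as its input, and this one samples the level of a lagging signal at a predictable moment. If the drive comes late, that level mostly reflects whatever happened earlier.

Our jitter falls between trials, so participants can still prepare just in time. Size would probably carry much drift and cue response, and I could overlook regions that really follow effort. I will need to check this under scanner conditions.

Dilation rate is the better candidate, since it can register incentives when size doesn't. I will fit each cleaned trial from about −700 to +300 ms around the pattern, stopping at +200 ms if it could provoke a light reflex. Single-trial slopes may be noisy with this camera, so I will check their reliability and whether steeper ones accompany quicker answers. If they hold up, slope becomes the main regressor, with size in a secondary model.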